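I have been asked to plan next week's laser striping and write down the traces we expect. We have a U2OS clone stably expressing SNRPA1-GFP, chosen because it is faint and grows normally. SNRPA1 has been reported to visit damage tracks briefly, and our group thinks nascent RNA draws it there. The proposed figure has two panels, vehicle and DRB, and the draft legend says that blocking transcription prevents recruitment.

The faintness of the clone catches my eye. At low expression, most SNRPA1-GFP is probably engaged in splicing. Before sites saturate, stripe strength goes roughly as site abundance × affinity × free fraction, so even good sites can stay nearly empty.

I therefore predict the reverse of the legend. Vehicle should give an almost flat trace, and DRB should reveal a stripe by releasing protein from its usual work.

First I'll look up the expression level behind the published recruitment. Then I'll image our clone beside transiently transfected cells about two to four times brighter, where I expect a quick, short-lived stripe. I'll log every nucleus's brightness before firing.

The clone needs three separate dishes, with vehicle, 50 μM DRB and 100 nM spliceostatin A. The last tests release through splicing inhibition. About an hour of pretreatment will do, since a whole day can deplete repair proteins such as RAD51.

I'll start imaging immediately after damage, subtract background and compute R(t) = [track(t)/track(before)]/[nucleus(t)/nucleus(before)]. Values above one mean recruitment and values below one mean exclusion, provided they exceed the scatter in undamaged regions. GFP alone must show no recruitment.

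If higher expression and both drugs bring out stripes, limited supply is plausible. That explanation is still an inference, so I'll photobleach undamaged nuclei and look for faster recovery after treatment. Should mobility rise while recruitment falls at comparable damage, I would lean toward transcription-dependent sites after all.

Any other subunit gets its own test. SF3A3 also belongs to U2, yet it leaves tracks, and these drugs deepen its exclusion.

When I rewrite the legend, I won't claim that an induced stripe shows what endogenous SNRPA1 normally does. Nor would timing like that of an R-loop sensor prove that it binds R-loops.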